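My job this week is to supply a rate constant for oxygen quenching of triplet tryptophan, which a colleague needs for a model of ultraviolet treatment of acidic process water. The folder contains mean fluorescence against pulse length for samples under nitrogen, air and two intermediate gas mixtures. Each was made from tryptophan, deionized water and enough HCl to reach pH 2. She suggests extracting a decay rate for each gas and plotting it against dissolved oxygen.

That slope would inherit errors from every fit. Without buffer, acidic tryptophan brightens across 0.5–10 µs, probably from light-driven shifts in protonation, and obscures the triplet relaxation I need.

I'll repeat the gas series in 40 mM HEPES titrated to pH 2. Even so far from its normal range, it suppresses the brightening, evidently by hastening proton exchange. First I'll step from 0 to 40 mM at maximum irradiance to confirm that the curves converge. Only then will I fit triplet decay rates and take their slope against oxygen concentration.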